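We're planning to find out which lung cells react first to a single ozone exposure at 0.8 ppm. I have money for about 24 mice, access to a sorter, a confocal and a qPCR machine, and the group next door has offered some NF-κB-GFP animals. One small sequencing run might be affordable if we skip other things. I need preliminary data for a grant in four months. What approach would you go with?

I'd run an early time course in wild-type mice, sort the likely responders and use qPCR. GFP takes time to accumulate, and the reporter would miss oxidative stress responses that bypass NF-κB. After a mild sterile stimulus, GFP staining can also be blank throughout an inflamed lung, probably because it isn't sensitive enough.

1. Use four mice to establish the sort and confirm a response to your exposure.

2. Assign sixteen, all one sex, to four groups: filtered air, one hour of ozone, three hours of ozone, and three hours plus three hours of recovery. Balance groups across sorting days and harvest at the same time of day.

3. Tie off and fix the left lung. From the right, sort alveolar macrophages, airway epithelium, type II cells and endothelium into lysis buffer. Keep digestion short and include actinomycin D, since dissociation itself induces early response genes.

4. Measure Cxcl1, Cxcl2, Il6, Tnf, Hmox1 and Mt1 against two reference genes, saving spare RNA.

5. Use the last four mice to repeat the earliest responding time against air, and localise the best transcript by RNAscope in the fixed lungs, especially around terminal bronchioles.

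This should take about three months. Sequence the saved RNA only if money remains. Single-cell sequencing of air versus one early time is better if the grant hinges on finding an unexpected population. The reporters may help if NF-κB itself is an aim, but pilot them with ozone alongside qPCR first, since a bright LPS control only shows that strong activation is detectable.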